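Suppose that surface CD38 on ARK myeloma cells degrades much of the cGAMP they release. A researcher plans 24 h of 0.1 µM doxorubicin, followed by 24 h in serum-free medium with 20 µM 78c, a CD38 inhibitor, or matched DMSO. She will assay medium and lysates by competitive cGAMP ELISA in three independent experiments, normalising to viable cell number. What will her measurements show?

She should find clearly more cGAMP per viable cell in the medium of 78c-treated cultures than in the DMSO controls, with little change or a much smaller rise in the lysates.

Doxorubicin damages DNA, and fragments reaching the cytosol activate cGAS to make cGAMP, some of which is exported. Both arms receive the same treatment, so they begin with similar production. In DMSO, surface CD38 destroys much of what is released. With 78c, that loss is blocked and cGAMP accumulates over the 24 hours. Serum-free medium helps by removing serum enzymes that would otherwise degrade it. The lysates should change little because the catalytic site of surface CD38 faces outward, away from the cytosolic pool.

Since 78c inhibits CD38 at nanomolar concentrations, 20 µM raises the question of effects on other targets. To overturn this prediction, though, such an effect would have to suppress cGAMP production or export enough to cancel the rescue from a major route of degradation. Nothing here suggests that, and her lysate measurements and viable counts would reveal a large change in production or survival. Given that CD38 degrades much of the released cGAMP, inhibiting it is sufficient to produce a rise.

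The size depends on the fraction normally lost. As a rough guide, if CD38 removes half to three quarters, full inhibition would raise cGAMP in the medium two- to fourfold.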